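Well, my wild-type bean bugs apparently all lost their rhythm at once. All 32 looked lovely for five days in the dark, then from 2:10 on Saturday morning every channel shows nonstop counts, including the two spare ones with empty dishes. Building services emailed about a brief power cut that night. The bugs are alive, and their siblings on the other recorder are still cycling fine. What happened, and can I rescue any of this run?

The power cut almost certainly upset the recorder, since empty dishes can't generate activity. Your bugs are probably still rhythmic.

1. Back up the files and discard everything from 2:10 on Saturday. Five clean days will support rhythmicity and a rough period estimate.
2. Power cycle the recorder and restart its software, then watch the empty channels.
3. If counts persist, check for reset detection thresholds or failed infrared illumination, then try a matching spare power supply.
4. If it saves images, try reanalyzing those. Otherwise, the later counts are probably unrecoverable.

Keep the bugs dark while you work. If light and temperature held steady, record another week and analyze it separately. If not, re-entrain for about five days first. A small UPS should prevent a repeat.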